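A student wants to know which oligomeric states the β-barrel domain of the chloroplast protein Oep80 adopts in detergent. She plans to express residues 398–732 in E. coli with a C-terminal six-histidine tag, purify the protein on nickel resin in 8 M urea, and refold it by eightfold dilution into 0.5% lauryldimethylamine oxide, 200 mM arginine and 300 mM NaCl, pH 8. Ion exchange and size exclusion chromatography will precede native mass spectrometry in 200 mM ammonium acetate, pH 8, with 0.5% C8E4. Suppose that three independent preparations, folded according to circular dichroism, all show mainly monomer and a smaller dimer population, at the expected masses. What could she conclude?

The construct still carries its six-histidine tag, and such tags can sometimes link proteins, chiefly by sharing a metal ion such as nickel leached from the resin. For that to explain these dimers, enough metal would have to stay with the protein through refolding, ion exchange, size exclusion and transfer into ammonium acetate. Those steps remove free nickel efficiently, and no metal is added afterwards. Bridging ions would also add about 60 Da each, which well-resolved spectra would reveal, whereas she finds the expected masses. Without metal, the tag is a short, flexible, nearly uncharged tail at pH 8, with little tendency to associate compared with the large hydrophobic surface of a barrel. It is therefore an unlikely cause of the dimers and does not alter the interpretation.

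She can conclude that the refolded Oep80 barrel domain is predominantly monomeric in C8E4 under these conditions, with a minor dimeric population and no detected higher oligomers. The masses establish the stoichiometry, circular dichroism supports the material being largely folded, and agreement among three preparations shows that the pattern is reproducible. Peak intensities give only approximate proportions, because monomers and dimers may ionise and transmit differently. The result answers her question about the isolated domain in detergent, while the state of full-length Oep80 in the chloroplast envelope is a separate question.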